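Dear student,

A neuropathologist would naturally assume that a specific antibody will reveal an enzyme's loss. Yet in one form of dementia, mature glucocerebrosidase dwindles while an incompletely processed version accumulates. An antibody that sees both can stain diseased brain much like healthy brain.

Lipid analysts have similar trouble in mice with Fabry disease. Treatment lowers some forms of a stored kidney lipid and, nobody knows why, hardly touches others, so the sum understates differences between treatments. In both fields, the interesting change is counted together with something that doesn't follow it.

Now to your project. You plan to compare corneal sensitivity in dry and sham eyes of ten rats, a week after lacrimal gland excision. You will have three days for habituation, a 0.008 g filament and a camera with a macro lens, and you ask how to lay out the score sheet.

A single box marked "blink" would also count unlike things together, letting one hide the other. Blinks during pressure are your mature enzyme, or your treatable lipid. Blinks on release resemble the accumulating enzyme more than the static lipid, because they increase. What neither example could tell you is that they can overshoot. At one week, on the modest evidence available, eyes that respond less to pressure can look hypersensitive once release blinks are included.

So give each of your ten presses four boxes: pressure only, release only, both and neither. Decide from the video whether closure begins before or after the tip leaves. Try a one-second hold and a half-second release window, and fix these using blinded pilots. Your sensitivity score is pressure only plus both, as a percentage of valid presses. Put the release-only and combined percentages next to it.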